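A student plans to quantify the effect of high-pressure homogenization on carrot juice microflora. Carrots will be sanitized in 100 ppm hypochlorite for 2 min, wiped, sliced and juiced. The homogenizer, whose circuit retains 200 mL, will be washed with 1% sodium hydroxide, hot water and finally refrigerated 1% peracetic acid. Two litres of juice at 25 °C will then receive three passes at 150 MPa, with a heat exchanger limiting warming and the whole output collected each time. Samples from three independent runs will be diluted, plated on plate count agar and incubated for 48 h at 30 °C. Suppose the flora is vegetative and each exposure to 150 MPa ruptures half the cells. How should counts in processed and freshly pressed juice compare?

A homogenizer ruptures cells by forcing liquid through a narrow valve, and whatever remains in its circuit joins the next feed. Pressure alone would leave one eighth of the cells after three passes, a reduction of 0.9 log.

Could passage through the machine kill cells regardless of pressure? Pumping would do little, but here the last wash is peracetic acid, with no rinse afterwards. Mixing the retained 200 mL of 1% solution into two litres gives roughly 900 ppm, about ten times a typical produce wash. Collecting the whole output keeps it in the batch. Juice will consume some, but at that dose vegetative cells die within minutes.

Processed counts should therefore fall far below one eighth of the fresh count, possibly below detection, and the loss cannot be credited to pressure. All three runs would share the error. The student should rinse with sterile water until the outflow tests negative for peracetic acid, discard the first juice that displaces the water, and include a control circulated without pressure.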